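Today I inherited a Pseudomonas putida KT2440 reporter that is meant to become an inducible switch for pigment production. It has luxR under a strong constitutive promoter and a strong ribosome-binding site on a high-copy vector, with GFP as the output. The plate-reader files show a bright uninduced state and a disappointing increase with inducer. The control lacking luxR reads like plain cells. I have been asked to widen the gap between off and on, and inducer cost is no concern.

I will start by cutting luxR translation to about one percent of its present level, while keeping GFP translation strong. The dark control tells me that the leak needs LuxR, and this design probably supplies enough to activate transcription without ligand.

My instinct is to protect the on state with a medium ribosome-binding site, but a small cut could leave a huge surplus. A deep cut may even brighten induced cells, perhaps by freeing resources, although that explanation is unproven. What I expect to lose first is sensitivity, and I can simply add more inducer.

I am extrapolating from BjaR in E. coli, and nominal part strengths may not hold in P. putida. I will therefore titrate the original, the very weak version and a still weaker one with a poor start codon. For each, I need baseline, plateau and half-maximal dose from corrected fluorescence per optical density. I will keep the best on/off ratio with a measurable baseline, and stop weakening when the ratio levels off or I cannot supply roughly twenty times the half-maximal dose.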